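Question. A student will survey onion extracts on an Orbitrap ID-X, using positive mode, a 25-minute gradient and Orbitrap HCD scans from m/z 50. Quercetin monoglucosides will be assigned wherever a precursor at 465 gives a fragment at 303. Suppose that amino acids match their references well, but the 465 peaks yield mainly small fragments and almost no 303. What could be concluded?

Model answer. The argument would rest on an absence high in a measurement window, while the evidence that the method works comes from low in it. Sensitivity need not be uniform over a broad window, so a missing signal may belong to something that formed but was never recorded.

On the related Orbitrap Fusion, fragments exceeding about five times the first mass can be detected weakly, probably because of limited transmission. A start of 50, satisfactory on a Q Exactive, thus endangers ions above roughly 250. The amino acids lie below that value and 303 lies above it. Neither a lack of glucosides nor excessive collision energy is therefore established. Nor is a scan-range loss, since evidence from different laboratories conflicts and the ID-X may behave differently.

The student should acquire authentic quercetin glucoside at first masses of 50, 70, 85 and 100, with constant energy and ion filling. An equally intense 303 at every start would clear the scan range and suggest that the onion peaks are other compounds. If its absolute intensity grows with the first mass, the survey should be repeated from about 85, extending useful coverage to around 425. Amino acid fragments at 70, 72 and 84 should then be collected separately, starting at 50.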